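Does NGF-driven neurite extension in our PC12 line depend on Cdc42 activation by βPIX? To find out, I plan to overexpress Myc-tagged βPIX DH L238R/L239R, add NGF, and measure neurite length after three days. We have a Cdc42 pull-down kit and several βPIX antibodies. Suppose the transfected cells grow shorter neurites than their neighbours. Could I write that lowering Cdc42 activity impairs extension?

The customary approach is to call the dead domain a dominant negative, but that assumes a fall in activity which you haven't measured. In PC12 cells this fragment increases GTP-bound Cdc42. It likely occupies myosin II, letting endogenous exchange factors escape inhibition. You could end up blaming short neurites on a loss of activity that has actually risen.

Results aren't consistent between labs, so establish the direction in your line. Transfect the fragment and the Myc-only vector side by side, give both the same NGF treatment, and harvest them together. Divide pulled-down Cdc42 by total Cdc42, and repeat with independent transfections. This is the comparison that matters most, and a reproducible change either way rules out an inert fragment. Use the same two groups for neurite lengths.

Next, choose a βPIX antibody whose epitope lies outside the DH domain, immunoprecipitate the endogenous protein, and blot for βPIX and myosin IIB. Less myosin per βPIX than in the Myc-only cells shows reduced association, though it does not prove activation.

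Describe the fragment as a Cdc42 inhibitor only if your pull-downs show a repeatable decrease.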